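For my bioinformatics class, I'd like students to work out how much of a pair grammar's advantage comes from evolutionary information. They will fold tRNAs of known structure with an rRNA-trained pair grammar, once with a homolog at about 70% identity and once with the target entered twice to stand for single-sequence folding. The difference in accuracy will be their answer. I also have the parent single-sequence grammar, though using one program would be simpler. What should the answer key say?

Replace the baseline before writing the key. Entering a tRNA twice does not reproduce single-sequence folding. The pair grammar then predicts surplus pairs, leaving sensitivity about equal to the parent grammar's but positive predictive value (PPV) around 10 points worse. Your students would put the PPV advantage over single-sequence folding near 30 points when it is nearer 20.

Set up the exercise this way:

1. Supply both grammars, trained on a common set of structures.
2. Have students fold every target with the parent grammar, and then with the pair grammar and its homolog. Your 70% partners sit comfortably within the preferred 55–80%.
3. Have them total the counts for the targets alone, dividing correct pairs by reference pairs for sensitivity and by predicted pairs for PPV.
4. If you keep the doubled input, make it a separate third condition. Sensitivity divided by PPV gives predicted pairs per reference pair, which should run about a fifth above the parent grammar's value.

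The key should say that a moderately diverged homolog adds about 20 points to each measure, and that a tRNA with only identical partners should be folded alone.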